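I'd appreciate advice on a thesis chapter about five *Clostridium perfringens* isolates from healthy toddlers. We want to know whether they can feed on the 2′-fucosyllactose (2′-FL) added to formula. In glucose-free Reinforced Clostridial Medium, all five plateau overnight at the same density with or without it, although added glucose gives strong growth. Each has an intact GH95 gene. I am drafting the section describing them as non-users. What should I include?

Call them undetermined for now. This species can look negative in your broth and still consume 2′-FL in yeast-Casitone medium. The reason is unknown and the evidence limited, so test each isolate. Glucose growth cannot settle it, because 2′-FL requires additional machinery.

1. Check for a GH95 signal peptide and for a complete fucosyllactose transporter. Either makes the medium a suspect, and in this species the enzyme is predicted to be secreted.

2. Most importantly, repeat the assay in your broth and yeast-Casitone together. The latter is YCFA without fatty acids, containing 10 g/L Casitone, 2.5 g/L yeast extract, bicarbonate, cysteine, salts, haemin and vitamins. Use 1% 2′-FL and follow growth for 48 hours, giving each medium no-sugar, glucose, uninoculated and known-user controls.

3. Examine residual 2′-FL by thin-layer chromatography, even where curves overlap, and compare acetate and butyrate with the no-sugar cultures.

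4. Report use wherever sugar loss accompanies extra growth or acids, stating the medium and extent. Reserve "use not detected" for isolates leaving it intact in both media while the known user consumes it.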